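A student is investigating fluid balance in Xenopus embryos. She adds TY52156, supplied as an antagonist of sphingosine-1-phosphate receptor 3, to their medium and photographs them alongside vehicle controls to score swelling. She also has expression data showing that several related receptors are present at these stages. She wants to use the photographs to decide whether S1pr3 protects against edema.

Antagonist selectivity is usually defined on mammalian receptors and need not hold in another animal's embryos.

**1. Would swelling implicate S1pr3?**

It would not do so by itself, because the drug could block another receptor or several. Zebrafish illustrate the risk. There, TY52156 at 100 µM behaves as a selective S1pr1 blocker, VPC23019 at 50 µM appears to inhibit four subtypes, and the S1PR2 antagonist JTE013 at 50 µM leaves S1pr2 overexpression uncorrected.

**2. How should she identify a suitable drug?**

She should inject each frog receptor's mRNA into a separate set of fertilized eggs, using enough to cause a reproducible phenotype. She then exposes every set to each candidate or vehicle and compares the proportions affected. A suitable drug and dose rescue only the S1pr3 set. Any edema result still needs genetic confirmation.

**3. Could she borrow the zebrafish assignments instead?**

She could not, because they are provisional inferences from phenotypes and apply only to zebrafish. Even her own assignments will cover only the receptors that she tests and that give a scorable phenotype.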